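To prove that a small bacterial RNA pairs with a messenger RNA, biologists mutate one and make a matching repair in the other. But if the mutated bases pair at two sites, the mutation breaks both contacts while the repair mends just one. A real interaction can then fail the test.

The difficulty is a general one: we count the changes we make, and assume that the molecule has lost the same number of abilities.

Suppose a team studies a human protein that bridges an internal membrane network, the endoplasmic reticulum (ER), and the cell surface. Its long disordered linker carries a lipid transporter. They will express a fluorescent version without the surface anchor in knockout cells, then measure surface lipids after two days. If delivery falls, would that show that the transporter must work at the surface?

The anchor, like those RNA bases, could have two duties: reaching the surface and keeping the linker in working order. The error would run differently, though. Instead of missing a real interaction, the team would overrate location, having perhaps lost usable protein as well.

The grounds for suspicion come from the yeast tether Ist2. Without its surface-binding end, it can mislocalize and appear to clump, even under its own promoter. Another surface anchor rescues it, suggesting that its linker needs fastening at both ends. Not every laboratory sees this, and a human tether needs its own check.

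The team should image truncated and intact proteins against an ER marker. Clean release should outline the nucleus, whereas recurring stray dots or faint signal call for redesign. A replacement anchor would simply rebuild the bridge. To relocate the transporter, they could try grafting its short binding region onto a reliable ER resident, an untested design whose localization and recruitment both need confirming.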